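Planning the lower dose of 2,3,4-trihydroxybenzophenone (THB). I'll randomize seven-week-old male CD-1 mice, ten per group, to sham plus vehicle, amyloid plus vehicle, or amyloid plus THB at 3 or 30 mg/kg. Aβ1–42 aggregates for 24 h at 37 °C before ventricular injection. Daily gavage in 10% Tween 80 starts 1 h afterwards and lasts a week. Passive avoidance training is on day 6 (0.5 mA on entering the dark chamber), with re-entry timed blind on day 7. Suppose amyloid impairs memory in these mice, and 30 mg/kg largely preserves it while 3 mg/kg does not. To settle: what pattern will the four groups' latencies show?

Day 7 latencies will be long in the sham group, short with amyloid plus vehicle, similarly short with 3 mg/kg THB, and long again with 30 mg/kg, approaching the sham value. On day 6, before any shock, all four groups should enter the dark chamber quickly and at about the same time.

Mice prefer the dark, so staying in the lit chamber a day after the shock is the sign that they remember it. Sham mice will hold back, and some may reach the cutoff. Amyloid-treated mice will retain the association poorly and re-enter sooner, though probably still later than they did in training. Since 3 mg/kg does not protect memory, that group will overlap the amyloid controls, while most mice given 30 mg/kg will wait much as the shams do.

Could the high dose lengthen latency simply by making the mice sluggish? It would have to slow them enough to turn a crossing that takes roughly tens of seconds into a wait of minutes. Nothing here suggests such sedation, and because dosing is well under way by training, it would also show in the day 6 entry times. The surgery, gavage and Tween 80 are shared by all groups, so they will not create the differences either.

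Individual latencies will scatter widely and may pile up at the cutoff, so I'll plot every mouse with group medians and use a rank-based comparison. The contrasts that matter are amyloid plus vehicle against sham, and each THB dose against amyloid plus vehicle. The expected order is sham ≥ 30 mg/kg > 3 mg/kg ≈ amyloid plus vehicle, which makes 3 mg/kg an ineffective lower dose on this schedule.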